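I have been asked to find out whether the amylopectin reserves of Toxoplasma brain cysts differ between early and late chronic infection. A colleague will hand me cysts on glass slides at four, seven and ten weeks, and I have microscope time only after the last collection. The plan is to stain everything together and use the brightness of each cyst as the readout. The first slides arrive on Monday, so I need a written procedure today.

My most consequential decision comes on Monday, when I preserve the first slides. My instinct is to put them in methanol at −20 °C, because glycogen can wash out in water. But amylopectin granules are insoluble, like starch, and fixing and storing cysts in methanol weakens their periodic acid–Schiff (PAS) fluorescence. I would probably still see the trend, but the cysts would score as poorer in amylopectin than they are.

I will therefore fix every slide in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and keep it in PBS at 4 °C. Methanol storage after paraformaldehyde is untested, so I will avoid that too. The dimming is known only qualitatively, and no storage limit in PBS is established. Since my oldest slides will wait six weeks, I will split one preparation and compare short and long storage.

The remaining work goes in this order.

1. I will pilot Schiff reagent at 1:4, 1:10 and 1:20 in tap water for dynamic range, expecting to use 1:10.
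2. I will digest one slide overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer. Once stained, it should lack most of the signal of a buffer-only partner.
3. After three tap-water washes, slides get exactly 5 minutes in 0.5% periodic acid, exactly 10 minutes in Schiff reagent in darkness, and ten more washes.
4. I will outline the walls with fluorescein-conjugated Dolichos lectin.
5. I will image central optical sections of about 30 random cysts per age in the red channel, at one nonsaturating exposure.
6. I will divide the pixels in each intensity bin by the cyst's total pixels. Cutoffs start at 10, 25 and 50 on an 8-bit scale and stay fixed once adjusted to my histograms.

Any DNA stains, antibodies or red mitochondrial dyes will need their own slides, because PAS interferes with all three.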